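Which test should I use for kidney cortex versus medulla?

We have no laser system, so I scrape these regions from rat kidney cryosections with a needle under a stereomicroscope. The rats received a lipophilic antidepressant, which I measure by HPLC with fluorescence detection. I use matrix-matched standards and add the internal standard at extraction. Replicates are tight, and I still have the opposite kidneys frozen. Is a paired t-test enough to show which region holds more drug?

Best answer: First cut cortex and medulla from those spare kidneys, homogenize them separately, and assay them. You need that reference for each region, from the same rats, before any test is meaningful.

Your scrapings, like laser-captured samples, spend time as thin sections at room temperature. Drug may degrade there or extract incompletely afterward. If one region suffers more, the richer region can appear poorer. Your standards join too late to notice, and tight replicates demonstrate only precision.

For each region, calculate ln(scraped concentration / homogenate concentration) in every rat. Exponentiate the mean and its confidence limits to obtain the recovery factor f and its interval. Then use:

Corrected cortex/medulla ratio = raw ratio × f(medulla) / f(cortex).

Include the uncertainty of both factors in your comparison, and say that you rescaled. Also check bench stability in both matrices and shorten the scraping time where possible.

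I can't predict whether your compound is affected, since there is little evidence across drugs. If scrapings and homogenates match, go ahead with your original values.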